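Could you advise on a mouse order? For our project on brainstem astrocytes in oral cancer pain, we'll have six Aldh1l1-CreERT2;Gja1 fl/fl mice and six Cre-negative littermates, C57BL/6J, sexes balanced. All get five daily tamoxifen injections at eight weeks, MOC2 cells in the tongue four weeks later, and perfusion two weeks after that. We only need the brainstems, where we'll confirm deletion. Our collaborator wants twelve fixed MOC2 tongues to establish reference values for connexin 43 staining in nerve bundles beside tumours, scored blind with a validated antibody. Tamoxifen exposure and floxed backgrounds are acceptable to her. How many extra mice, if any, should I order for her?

The number depends on how many of your twelve tongues can stand for ordinary tumour-bearing tissue. Taking the brainstems leaves them intact, and perfusion should suit her staining if you share a fixative. She accepts tamoxifen, which will have had six weeks to clear by collection, and the floxed allele without Cre should behave essentially normally. Your six Cre-negative mice therefore count.

The other six depend on where Cre acts. Aldh1l1-CreERT2 is used as an astrocyte driver, but injected tamoxifen reaches the whole body, and Aldh1l1 is also expressed outside the brain, including in peripheral glia. Satellite cells in sensory ganglia are a particular concern, and I would not assume that Schwann cells in tongue nerves are spared. Any deletion there is permanent and removes the very protein she wants to measure. Accepting a floxed background is different from accepting a possible local knockout.

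Perineurial cells and vessels may well keep their connexin 43, so those bundles could look convincingly stained while giving shifted values. Confirming deletion in the brainstem says nothing about the tongue, and blind scoring with a good antibody would faithfully record the shift. Comparing your two genotypes would not settle it either, since six against six could easily miss a partial loss, and finding one would leave her short after the experiment had ended.

I would order six extra C57BL/6J mice, three of each sex, age-matched to yours and given the same tamoxifen, MOC2 injections and perfusion schedule. Together with your Cre-negative littermates, they give her twelve tongues with Gja1 intact. Label the tongues by genotype so that the Cre-positive ones stay out of her reference set. I cannot say how much recombination occurs in those particular nerves, and it may be small, but I am fairly confident that the risk justifies six mice when the whole purpose is to define normal values.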